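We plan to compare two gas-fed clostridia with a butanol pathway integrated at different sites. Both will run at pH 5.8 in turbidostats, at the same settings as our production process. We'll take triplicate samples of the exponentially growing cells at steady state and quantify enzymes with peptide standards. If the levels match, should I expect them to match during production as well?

Best answer: Using growing cells to represent producing cells can go wrong when the culture changes state between measurement and use. In batches, strains that look equal early can be well apart by stationary phase, and plasmid-borne expression can dwindle even with antibiotic present, for reasons not yet known. That's why a single batch harvest is better taken as growth ends.

For that timing error to arise, there has to be a later phase that your sample misses. A turbidostat keeps diluting the culture, so it never enters stationary phase, and your production process works the same way. The state you sample is the state that makes your butanol.

So yes, expect similar levels at that steady state. Harvest the growing cells as planned and compare enzyme per microgram of soluble protein.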